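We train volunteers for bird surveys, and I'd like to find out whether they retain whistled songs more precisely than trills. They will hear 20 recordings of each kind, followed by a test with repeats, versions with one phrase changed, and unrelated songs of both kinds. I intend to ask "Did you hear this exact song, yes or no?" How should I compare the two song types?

Replace yes/no with "old," "similar" and "new," defined identically for all listeners. A "no" to an altered song could mean that they caught the changed phrase or that the original never came to mind.

For each listener and song type, calculate P(similar | altered) − P(similar | unrelated), then run a paired comparison. Give no credit for calling altered songs new, since that could favor the more forgettable type and reverse your ranking. This approach comes from picture memory, so pilot it with sound. Frequent "similar" answers to exact repeats suggest hedging.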